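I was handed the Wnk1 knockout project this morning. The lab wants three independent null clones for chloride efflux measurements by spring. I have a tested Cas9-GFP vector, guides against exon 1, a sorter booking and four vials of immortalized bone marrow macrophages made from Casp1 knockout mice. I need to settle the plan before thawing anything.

The usual route is to edit, sort and clone, and its weakness is that it recovers only genotypes that survive expansion. That matters for Wnk1 when macrophages have a complete NLRP3 inflammasome, because the nulls probably die by pyroptosis. My cells have no caspase-1, however, so that route to death is already closed. I will go ahead with ordinary cloning. I will transduce, sort GFP-positive cells and screen about 35 clones, which should give several nulls. Then I will confirm them by sequencing and blotting, keeping unedited sister clones as controls.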